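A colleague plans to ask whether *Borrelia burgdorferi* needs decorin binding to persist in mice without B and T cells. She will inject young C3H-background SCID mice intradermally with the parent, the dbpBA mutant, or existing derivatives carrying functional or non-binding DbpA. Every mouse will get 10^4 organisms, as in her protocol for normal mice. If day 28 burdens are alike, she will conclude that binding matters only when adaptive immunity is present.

Before committing all four strains, she should compare parent and mutant in small SCID groups at both 10^3 and 10^4 organisms. She needs a dose at which the parent takes reliably and the mutant's day 28 burden is clearly smaller.

Her current dose works well in normal mice, but that doesn't make it informative in SCID mice. There, the mutant can reach parental levels at about 10^4 despite lagging at about 10^3. The evidence for this shift amounts to anecdote, which is another reason to check it in her own animals. Her proposed conclusion would also miss a real function: at 10^3 in SCID mice, functional DbpA improves day 28 colonization and non-binding DbpA does not.

If she later adds normal mice for comparison, they must get the same doses, or host and dose effects will be tangled together.

I recommend approval with the pilot added. She should stay at 10^4 if both doses distinguish parent from mutant, and run all four strains at 10^3 if only that does. Failing both, she should work nearer the parent's infectious threshold before dismissing binding.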